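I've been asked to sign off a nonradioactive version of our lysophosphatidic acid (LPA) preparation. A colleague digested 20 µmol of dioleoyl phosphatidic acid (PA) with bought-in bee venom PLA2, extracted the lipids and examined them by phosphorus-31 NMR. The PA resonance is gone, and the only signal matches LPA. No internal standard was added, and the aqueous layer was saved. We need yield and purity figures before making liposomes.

This spectrum only tells me about extracted compounds that contain phosphorus. Bee venom PLA2 can come with activity that dephosphorylates LPA, leaving monoolein among the lipids and phosphate in the water. A single resonance would survive that, just as a single 32P spot would. The phosphatase is inferred from qualitative observations, so our lot may or may not be affected.

I need a phosphorus balance. I'll wash the saved layer with butanol to retrieve LPA, then assay inorganic phosphate. I'll do likewise for a no-enzyme incubation and check that the enzyme stock contributes no phosphate itself. Net moles released divided by starting moles gives f. If all PA went through LPA, the ceiling on yield is 20(1 − f) µmol.

For purity, I'll use primuline after TLC in hexane/diethyl ether/acetic acid (60:40:1), with monoolein, diolein and oleic acid alongside. Finding monoolein would mean shortening future digests.

Since liposome composition matters, I'll purify the LPA on a preparative plate, restain a sample and base the reported yield on a total phosphate assay.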